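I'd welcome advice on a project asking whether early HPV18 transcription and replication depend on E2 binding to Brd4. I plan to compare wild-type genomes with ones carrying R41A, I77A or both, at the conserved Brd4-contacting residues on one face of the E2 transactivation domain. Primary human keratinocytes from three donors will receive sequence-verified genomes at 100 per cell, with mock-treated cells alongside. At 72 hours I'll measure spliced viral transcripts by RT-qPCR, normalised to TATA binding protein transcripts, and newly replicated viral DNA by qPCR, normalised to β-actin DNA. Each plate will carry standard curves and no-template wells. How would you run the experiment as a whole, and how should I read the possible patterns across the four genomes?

The comparison rests on whether these substitutions selectively remove Brd4 binding. They lie on the face opposite the main E1-binding surface, and outside the DNA-binding domain and E8^E2, so broad loss of function is unlikely. However, single substitutions may leave some binding, and weakened Brd4 association can lower E2 stability. Comparing the four E2 proteins for abundance and Brd4 binding addresses both points, with the double mutant providing the strongest test.

Input DNA is a larger potential problem, because 100 genomes per cell could swamp modest replication. The assay must distinguish new DNA, for example by DpnI resistance if the input is bacterially methylated. DpnI would not discriminate genomes already replicated in mammalian cells. A replication-defective E1 control establishes the background.

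Transcription and replication also feed each other, since fewer templates give fewer transcripts and less E1 and E2 gives fewer templates. This could easily explain a joint decrease at 72 hours, but an earlier sample helps separate them.

The design is suitable. Run all four genomes and mock in parallel for each donor, check equal delivery soon after introduction, and collect RNA and DNA at about 24 and 72 hours. Express each mutant relative to that donor's wild type, measuring β-actin in an undigested aliquot or with an amplicon lacking DpnI sites.

If all mutants match wild type and loss of binding is confirmed, the interaction is dispensable in this window, although Brd4 could still act independently of E2. Defects tracking binding loss, including a defect only in the double mutant, support dependence provided E2 levels are comparable. Reduced DNA with normal early transcripts points to replication, whereas reduced transcripts before DNA diverges point to transcription. Increased transcripts suggest lost E2 repression. A defect in one single mutant that is absent from the double suggests a residue-specific effect or a preparation problem.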